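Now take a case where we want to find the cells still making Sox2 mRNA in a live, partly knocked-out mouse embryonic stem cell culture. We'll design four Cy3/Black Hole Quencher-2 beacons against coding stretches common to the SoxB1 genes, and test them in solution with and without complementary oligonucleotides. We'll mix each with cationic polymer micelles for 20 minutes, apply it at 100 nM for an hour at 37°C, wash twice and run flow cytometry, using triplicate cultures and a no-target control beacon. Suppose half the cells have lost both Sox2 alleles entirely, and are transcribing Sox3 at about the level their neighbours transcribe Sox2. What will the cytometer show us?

Start by counting what the beacons can bind. A Sox2-expressing cell holds very roughly a hundred to a few hundred copies of the transcript. Your knockout cells have none, but they make a similar amount of Sox3, assuming comparable message stability. SoxB1 comprises Sox1, Sox2 and Sox3, and you have chosen stretches they share, so both halves of the culture offer about the same number of binding sites. To separate them, you would need a severalfold difference in signal, and the expected ratio is near one. The solution test won't warn you, because it only shows that each beacon opens on its complement.

Then there is background from nucleases, protein binding and imperfect quenching. A few hundred transcripts in a picolitre cell is roughly 0.5 nM. If the internal beacon concentration reached even 10 nM, opening or leakage of 5% would match the specific signal. That could compress the shift, and your no-target beacon should give a fair measure of it. But it affects both genotypes, and eliminating it would still leave a beacon correctly bound to Sox3 looking identical to one bound to Sox2.

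The cytometer will most likely show one broad population, with knockout and intact cells overlapping, shifted above the control beacon to whatever extent delivery and sensitivity allow. You won't see a 50:50 split, and a good shift would wrongly suggest that nearly every cell still makes Sox2. Redesign the beacons against sequences unique to Sox2 and absent from the deleted alleles, such as divergent coding regions or the untranslated regions if those were removed. Test them against the corresponding Sox1 and Sox3 sequences, then on pure wild-type cells and Sox3-expressing knockout cells, and confirm the sorted fractions by genotyping or Sox2-specific RT-qPCR.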